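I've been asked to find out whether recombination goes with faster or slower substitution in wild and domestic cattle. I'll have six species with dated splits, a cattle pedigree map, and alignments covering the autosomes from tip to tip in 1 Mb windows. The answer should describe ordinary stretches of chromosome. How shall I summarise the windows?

Any single summary would mix different chromosomal neighbourhoods, and a distinctive few can make their behaviour look universal. I remember this from psychology. Hide a demonstration of where to find rewards, and some adults copy even its failed choices, nobody knows why. The group average then suggests that everyone is forgetting.

My distinctive few could be the windows near telomeres. If they're high in both recombination and divergence, they'll drag the covariance upward, and I could announce faster substitution where the interior shows slower.

I'd have guessed that cutting them off could only flatten the trend. In great apes, however, it can reverse it, leaving a negative covariance that deepens with split time, perhaps through purifying selection. That isn't found consistently, so cattle need their own test.

I'll first plot divergence along each chromosome, to see whether either tip lifts as the splits get older. If so, I'll calculate covariances for the middle half and the full length, try several cutoffs, and plot each set against split time. I'll report both, calling it a reversal only if the interior sign is stable.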